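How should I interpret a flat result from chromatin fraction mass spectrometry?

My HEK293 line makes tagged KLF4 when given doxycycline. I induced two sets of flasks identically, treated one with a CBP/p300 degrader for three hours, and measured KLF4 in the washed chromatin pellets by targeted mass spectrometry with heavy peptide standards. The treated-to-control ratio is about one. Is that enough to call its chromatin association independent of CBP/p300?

You also need to measure tagged KLF4 in unfractionated nuclei. Losing CBP/p300, even briefly, can make an inducible cassette produce more protein, and a smaller share of a bigger pool can leave the same amount in your pellet. Heavy standards quantify that amount without correcting for the pool. The effect has little documentation across cell lines, so test yours using identical timing. If nuclear totals differ, run a doxycycline series with the degrader present, select the dose that reproduces the control total, and fractionate again. Interpret that ratio once depletion is confirmed.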